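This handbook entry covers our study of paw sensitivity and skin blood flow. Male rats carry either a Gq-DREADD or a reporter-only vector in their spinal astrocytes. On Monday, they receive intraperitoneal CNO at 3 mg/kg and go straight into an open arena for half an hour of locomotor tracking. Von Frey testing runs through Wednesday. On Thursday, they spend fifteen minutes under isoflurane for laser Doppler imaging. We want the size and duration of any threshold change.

1. Keep the schedule as written. Anesthesia threatens this kind of experiment when it covers the first minutes of astrocyte activation, because touch and movement then appear to determine whether nociceptive synapses strengthen or weaken. Our rats spend those minutes walking in the arena, and isoflurane comes after the last threshold measurement.

2. Habituate the rats to handling, the arena and the testing mesh before taking baselines. This reduces variation caused by stress and novelty.

3. Give both vector groups the same CNO dose and handling, so that drug effects unrelated to the receptor appear in the controls too.

4. Measure thresholds at about 1.5, 4.5, 24 and 48 hours, with the tester blind to vector. These times should cover both the drop and the recovery.

5. Subtract each rat's baseline from its later values, then subtract the mean control change from the mean DREADD change. Report this difference with its confidence interval at each time, and read a reliably negative value as hypersensitivity. No additional dosing group is needed.

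6. Verify expression in the collected cords, since a missed injection can hide an effect.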